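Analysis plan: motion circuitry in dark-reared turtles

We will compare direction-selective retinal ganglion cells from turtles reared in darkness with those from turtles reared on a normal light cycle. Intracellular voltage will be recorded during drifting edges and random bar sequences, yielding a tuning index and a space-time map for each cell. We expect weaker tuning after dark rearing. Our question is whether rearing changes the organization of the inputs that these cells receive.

Primary outcome. We will compare the receptive fields of individual inputs, measured by imaging glutamate release. Similar somatic maps would not establish similar circuitry. In ganglion cell models, input size, surround and inhibitory differences can all support tuning without a recognizable signature in those maps, which gives us reason to check for them in turtle.

Resolution. We will first record terminals at opposite ends of the preferred axis in a few cells per group, using bars and flashes. Width, surround and timing differences will be compared with variability across repeats before we proceed.

Estimation. Recording will continue until split-half maps agree. Each terminal will supply a time course from its central position and a spatial profile from its response peak. Each property will be regressed on position along the preferred axis, rearing group and their interaction, with cells nested within animals.

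Interpretation. Somatic tilt will serve as a secondary measure of excitatory kinetic gradients. Matching excitatory fields would direct us to inhibition, weights and already tuned inputs. We will judge reorganization from the input measurements, even if tilt is unchanged.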